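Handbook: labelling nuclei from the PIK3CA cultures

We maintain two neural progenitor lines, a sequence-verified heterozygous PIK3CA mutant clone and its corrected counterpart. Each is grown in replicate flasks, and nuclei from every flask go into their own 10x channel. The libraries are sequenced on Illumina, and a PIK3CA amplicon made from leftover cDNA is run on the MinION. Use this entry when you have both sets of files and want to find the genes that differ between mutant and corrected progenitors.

1. Label nuclei by channel, because each channel contains one known genotype. In mosaic tissue, where nanopore reads must supply each genotype, barcode matching alone can overcall mutants, and identifying carrier types requires Illumina-confirmed UMIs. Here no label depends on those reads.

2. Inspect each channel's overall amplicon allele counts to catch sample swaps.

3. Keep all nuclei passing expression quality control, since a clone's nuclei share its genotype even without variant reads.

4. Sum counts per flask and test differential expression as usual, because flasks are the replicates.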